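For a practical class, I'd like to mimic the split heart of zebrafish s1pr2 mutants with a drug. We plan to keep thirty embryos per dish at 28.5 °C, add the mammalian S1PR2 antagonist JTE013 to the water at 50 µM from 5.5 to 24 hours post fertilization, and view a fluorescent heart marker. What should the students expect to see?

Your prediction joins genetics from one animal to pharmacology from another. A drug earns its label against one species' proteins, and elsewhere it may hit a different target, several, or none, probably because binding sites diverge or too little gets in.

Here the mutant is a fish, but the label comes from mammals. The students may well see single, normal hearts, and wrongly decide that S1pr2 is dispensable during those hours.

At your dose and timing, JTE013 doesn't rescue zebrafish embryos overexpressing S1pr2, although it might act on other readouts. Other labels mislead too. TY52156, sold for S1PR3, acts selectively on S1pr1 at 100 µM, while VPC23019 at 50 µM appears to block S1pr1, S1pr2, S1pr3a and S1pr5a. The evidence is limited, so choose your drug by a rescue test before the class. Inject each receptor's mRNA separately at the one-cell stage, starting with 20 pg for s1pr2 and 300 pg for the others. Apply drug or vehicle over your planned window, and count affected embryos. Present a compound as an S1pr2 blocker only if it rescues that group and no other.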